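Bubbles in a calcium-thickened pea protein paste grow when it is set by heat. The gel then squashes easily, probably because of the holes, and its protein network may get the blame.

My other reading concerned learning tasks, where picking the lower-valued option counts as exploration. After rewards reverse, that option is usually the old favourite, so people with strong habits seem adventurous. Both measures answer to something besides their advertised property.

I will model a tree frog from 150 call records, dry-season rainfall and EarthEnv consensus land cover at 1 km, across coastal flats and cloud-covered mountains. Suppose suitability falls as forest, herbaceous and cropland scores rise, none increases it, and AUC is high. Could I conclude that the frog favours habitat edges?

I too would be trusting a composite number, whose unadvertised component can create a contrast unaided. Class score corresponds to firmness or exploration, and conflict among source maps to holes or habit. Conflict divides a pixel's score among classes, so frogs living in badly mapped forest could look like edge specialists. High AUC would not tell these apart.

I can slice a gel to see holes, but these layers cannot show me whether a mixture is real.

So I could not conclude it yet. Consensus values mix cover with agreement, and across-the-board declines may follow classification uncertainty. I will map each pixel's maximum over all land classes, leaving out open water, and compare suitable sites and presences with the background. If their maxima are low, I will report that suitability peaks where cover is uncertain, and seek field data before mentioning edges.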